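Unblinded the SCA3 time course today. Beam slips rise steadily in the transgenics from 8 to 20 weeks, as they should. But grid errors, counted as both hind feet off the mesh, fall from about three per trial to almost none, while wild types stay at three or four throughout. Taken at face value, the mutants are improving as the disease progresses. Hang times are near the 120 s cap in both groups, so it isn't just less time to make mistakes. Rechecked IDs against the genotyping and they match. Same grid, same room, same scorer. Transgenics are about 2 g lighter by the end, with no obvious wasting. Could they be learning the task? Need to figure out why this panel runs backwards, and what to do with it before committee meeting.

My best bet is that the panel shows progression, and I've scored an ability as an error. Healthy mice hang by their forepaws while climbing, probably because they can afford to give up support. Ataxic mice that are still strong keep their hind feet attached and pause, so they can last 120 s and score zero.

1. I'll start with a few videos per genotype at 8 and 20 weeks, recoded so I'm blind again, and score hind paw steps and the number and duration of pauses. Pauses can be brief, so I'll try a 1 s minimum, then fix the threshold. I expect more pausing as releases disappear.
2. If they move just as much, I'll look for compensation, such as shorter steps or always keeping one foot anchored. My definition misses every single paw slip.
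3. In either case, I'll rescore the full set for releases, immobility and, separately, missed or slipped placements per hind paw step. Mice that barely step will be unscorable on that last measure rather than perfect.
4. Reading releases as better function is provisional, so I'll run Spearman correlations with beam slips within each genotype at each age. More releases should go with fewer slips, and immobility with more. If releases accompany slips or early falls, I'll reconsider.

Learning is less likely, since wild types had equal practice and didn't change. Testing naive 20 week transgenics would check that if needed. The 2 g might make hanging easier, but is unlikely to abolish the releases.

For committee, I'll lead with the beam and show the original grid panel relabelled as hindlimb releases, beside immobility, with the reinterpretation and rescoring marked as post hoc. I'll note that fatigue or reduced exploration could look the same. If there are too few steps to score slips, I'll report that and use a ladder crossing next time.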